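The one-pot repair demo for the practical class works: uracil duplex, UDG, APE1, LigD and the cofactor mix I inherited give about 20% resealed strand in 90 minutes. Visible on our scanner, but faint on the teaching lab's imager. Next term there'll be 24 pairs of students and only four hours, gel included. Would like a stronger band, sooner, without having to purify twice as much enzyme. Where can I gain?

I'd look first at the inherited cofactor mix. LigD generally fills gaps and seals much better with manganese than with magnesium alone, and old ATP and DTT may have gone off. It also seals better after inserting a ribonucleotide, so use the templated NTP in place of the dNTP (CTP opposite G, for example). Make a fresh mix, starting with 50 mM HEPES at pH 7.5, 5 mM MgCl2, 1 mM DTT, 0.1 mg/ml BSA, 10 to 50 µM of that NTP and 0.1 mM ATP. Add 0.5 to 1 mM MnCl2 just before use, since it oxidises in stored buffer.

Compare old mix, fresh mix and fresh mix with manganese at 15, 30, 60 and 90 minutes, and see where the label piles up. With a 5′ label, cut but unextended strand means filling is slow, so raise the NTP or manganese. Fix that first, since B. subtilis LigD, at least, seems to remove dRP only once the gap is filled. Extended but unsealed strand means dRP removal or ligation is limiting. If a little Pol β rescues that, it's the dRP. If it doesn't, suspect ligation and try ATP from 0 to 1 mM, as LigD often purifies already adenylated. T4 ligase may boost the band, but won't distinguish the two because it can seal directly onto dRP. Supply only the one nucleotide needed besides ATP, so that extension doesn't overshoot the nick.

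You can also gain by halving the reaction volume, keeping the same amounts of enzyme and DNA, and loading all of it in narrow wells. Check that the teaching imager's light and filter suit your dye, because a mismatch can cost more signal than the chemistry will win back. A dilution series of your labelled oligo will show how much product it needs.

For the class, precut the substrate with UDG and APE1 as one batch that morning and keep it on ice. Have gels poured and prerun, and aim for a 45 to 60 minute repair. Stop with formamide and EDTA, since NaOH would cleave the product at the ribonucleotide. Give each pair a no-LigD lane, since uncut starting strand looks just like resealed product. If the band is still weak, supplementing with whichever enzyme rescued it is a reasonable fallback, provided the lesson isn't that LigD does everything itself.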